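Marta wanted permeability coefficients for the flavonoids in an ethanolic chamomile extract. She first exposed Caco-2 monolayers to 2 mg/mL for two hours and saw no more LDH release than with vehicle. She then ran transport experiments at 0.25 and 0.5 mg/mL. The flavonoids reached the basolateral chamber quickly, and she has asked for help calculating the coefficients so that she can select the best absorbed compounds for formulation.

Measure leakage at 0.25 and 0.5 mg/mL before ranking anything. Harmful hydrophobic constituents may precipitate at 2 mg/mL yet remain available when more dilute, so her rapid transport could reflect damaged cells.

She should assay properly stored apical medium, if any remains, and expose fresh monolayers for two hours to a twofold series from 2 down to about 0.03 mg/mL. Diluting in ethanol and adding equal volumes to medium keeps the solvent constant. With vehicle and full-lysis controls, percentage LDH release is 100 × (treated − vehicle) / (lysis − vehicle). Only tested doses below the first to exceed about 10% qualify, however healthy an MTT assay looks.

She should also read cell-free mixtures at 370 nm before and after a brief, slow spin. A percentage loss that grows with dose indicates precipitation, although it does not prove why LDH was low. Adding extract to lysate checks for assay suppression.

If her transport doses pass, she can calculate the coefficients. Otherwise, she needs to repeat transport at accepted doses, confirming low LDH in those wells.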